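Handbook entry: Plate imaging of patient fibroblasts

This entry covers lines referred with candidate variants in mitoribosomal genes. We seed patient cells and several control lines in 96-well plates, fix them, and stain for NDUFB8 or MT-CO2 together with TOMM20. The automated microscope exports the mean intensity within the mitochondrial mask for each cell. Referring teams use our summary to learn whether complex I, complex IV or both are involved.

Add COX4 wells to every plate, and obtain enzyme activities before signing off complex IV as normal. MT-CO2 protein can persist in these lines despite complex IV deficiency. Imaging more cells cannot correct this, and the two-marker panel may show only the complex I part of a combined defect.

1. Reserve a live flask before fixing anything. Fixed wells cannot supply the respiratory chain enzyme assays, which are required even when staining looks normal.
2. Stain nuclear-encoded COX4 with a validated antibody in separate wells. It may decline when MT-CO2 does not. Continue staining MT-CO2, because a weak signal is still useful.
3. Never use COX4 to draw the mask or normalize intensities. Its loss would distort the other measurements.
4. Divide each patient value by the control mean and repeat with independent cultures. Record reduced abundance when either marker is consistently beneath the control range, since they need not agree.
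5. Record complex IV deficiency when activity is beneath the laboratory's reference range. Sign it off as unaffected only when activity and several subunits are normal. If you have just a normal MT-CO2 signal, record it as undetermined, so that nobody dismisses the variant or assumes mild disease.
6. Request whole-cell proteomics where feasible. Arrange log2(patient/control mean) by respiratory complex and mitoribosomal subunit, because collective shifts reveal losses that single stains overlook. Complex II should be unchanged.
7. Confirm the cause with wild-type cDNA and a control vector in both patient and control lines. Take patient/control ratios within each vector to allow for transduction effects. Improvement should require the cDNA. Include uncoupled respiration, which can show recovery that basal readings understate.

These precautions derive from blots and related measurements in very few patients. The miss rate is unknown and COX4 may also miss defects, so log both stains against activity. Reports should state that heart and skeletal muscle may be more severely affected.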